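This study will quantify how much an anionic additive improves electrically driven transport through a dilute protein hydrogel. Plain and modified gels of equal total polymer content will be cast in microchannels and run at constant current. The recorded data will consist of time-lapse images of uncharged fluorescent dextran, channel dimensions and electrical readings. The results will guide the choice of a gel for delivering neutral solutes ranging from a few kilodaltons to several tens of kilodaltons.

The primary outcome will be a separate modified-to-plain mobility ratio at 3, 10 and 70 kDa. One tracer is insufficient because matching polymer content does not match pore structure. Mobility can fall with size in a plain 2% gel and rise with size in its anionic counterpart, so a small probe may understate the benefit for large solutes about threefold.

Each combination of gel and size will be run in at least three channels in the delivery medium. Field strength will be calculated from current, measured resistance and length as E = IR/L. Apparent mobility will be (v_on − v_off)/E, using powered and unpowered intervals of equal duration.

Support for opposing trends is narrow and reports conflict, so we will estimate each gel's slope without constraining its sign. We will calculate S = μ_70/μ_3 for each gel and carry a ratio between those sizes only if the S values agree within error. An upward slope will prompt a tracer charge check. Any size-dependent values will be described as tracer transport rather than fluid velocity.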